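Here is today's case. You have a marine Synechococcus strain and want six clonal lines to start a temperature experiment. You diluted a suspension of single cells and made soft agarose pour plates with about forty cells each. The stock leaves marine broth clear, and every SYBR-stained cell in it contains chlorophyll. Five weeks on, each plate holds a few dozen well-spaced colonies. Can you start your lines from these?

Pick colonies that stand well apart from all their neighbors, because that is what most protects single-cell origin here. And yes, you can use these plates.

When would I tell you otherwise? Suppose the starting culture carried heterotrophic bacteria. They can probably swim through soft agar, so even a beautifully isolated colony might have company. Then you would put live helpers in the agar, lay a 0.2 micron filter on top, spot about one cell per drop, and dry the drops completely. The helpers' chemistry would reach the cyanobacteria while the contaminants stayed put.

But think about what went into your plates. The broth stayed clear, and every stained cell had chlorophyll. There were no contaminants to do the swimming. Your cells have also formed colonies without any helpers, so adding some would only bring bacteria close to a clean culture.

So carry on in the ordinary way. First, examine each plate under a dissecting microscope, focusing up and down, since one colony can hide beneath another. Mark about a dozen isolated ones, which gives you spares.

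Second, write down your colony counts beside the input. You put in about forty cells and got a few dozen colonies, just as you would expect if individual cells founded them.

Third, working in the hood, draw out each marked colony with a fresh sterile tip and release it into 200 microliters of medium. Grow these at the strain's usual light and temperature.

Fourth, check your own handling. Put 20 microliters from each into 180 microliters of marine broth, and discard any line whose broth clouds within three days. Stain the others and look for cells without chlorophyll.

Finally, scale up six healthy lines, repeat those checks, and begin your temperature experiment.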